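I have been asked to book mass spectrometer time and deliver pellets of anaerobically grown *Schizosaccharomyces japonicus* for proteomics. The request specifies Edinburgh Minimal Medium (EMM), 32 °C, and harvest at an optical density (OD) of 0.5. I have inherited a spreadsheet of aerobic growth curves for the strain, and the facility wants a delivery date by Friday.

My date depends on whether these cells keep dividing in our chamber, which aerobic curves cannot tell me. They substitute hopanoids for sterols, and near-aerobic rates are possible in EMM at 37 °C. Yet anaerobic EMM reportedly fails in some hands. The reason is untested, so warming the incubator guarantees nothing.

I'll pilot at 32 °C before booking. I need EMM and yeast extract with supplements (YES), each in air and in the chamber, plus *S. pombe*, whose continued anaerobic growth would suggest a leak. After aerobic overnights at 30 °C, I'll grow chamber precultures in matching deoxygenated media to the end of exponential phase, diluting lipids made in air. Only the following passage counts.

If anaerobic EMM alone stalls, I'll propose YES or buffered, supplemented yeast nitrogen base. Both work without ergosterol or Tween 80.

For whichever medium we choose, I'll measure lag, plateau and μ, the exponential slope of ln(OD) against time. Provided OD 0.5 is still exponential, harvest comes at lag + ln(0.5/starting OD)/μ. Adding the preculture time gives me a date.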